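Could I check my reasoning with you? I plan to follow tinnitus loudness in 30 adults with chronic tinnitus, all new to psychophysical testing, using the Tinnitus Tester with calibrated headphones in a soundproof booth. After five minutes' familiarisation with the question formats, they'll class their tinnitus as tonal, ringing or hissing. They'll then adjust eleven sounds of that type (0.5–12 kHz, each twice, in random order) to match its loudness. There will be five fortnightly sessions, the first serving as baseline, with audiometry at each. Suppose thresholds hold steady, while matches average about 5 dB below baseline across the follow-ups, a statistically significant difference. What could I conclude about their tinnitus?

The number you record is several steps removed from the tinnitus. A listener attends to the percept, hears an external sound, decides what counts as equally loud and sets a control, and you then average the settings. A 5 dB fall could enter at any of those steps.

Sound delivery is an unlikely source. Calibration and steady thresholds argue against a change in the level reaching the ear or in its audibility, and headphone placement should mostly add scatter. Switching between tonal, ringing and hissing could matter, because bandwidth affects loudness, but many people would have to switch in the same direction to move the mean that far. You can check this in those whose category stays constant.

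The judgement itself is the weak step. Your participants are novices, and five minutes on question formats gives them little practice at separating loudness from pitch or annoyance, or at making fine adjustments to quiet sounds. Much of that learning will happen during the session you use as baseline. Matches often lie only 5 to 15 dB above threshold, and moving from a generous, clearly audible setting to a more careful one could plausibly account for the whole 5 dB. Audiometry would miss this, because detecting a sound is a different task. Every follow-up is also compared with that same first session, so averaging preserves the bias, and significance only shows that it is consistent.

You could conclude that the matches fell, but not that the tinnitus became quieter. With no intervention, learning the task is the likeliest explanation, and I would expect a step between sessions one and two followed by a plateau. Add at least one full practice session, or use session two as baseline, and confirm that the matches have settled. Collect a separate rating of everyday loudness too. A continued fall from a stable baseline, accompanied by lower ratings, would be much better evidence of real change.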